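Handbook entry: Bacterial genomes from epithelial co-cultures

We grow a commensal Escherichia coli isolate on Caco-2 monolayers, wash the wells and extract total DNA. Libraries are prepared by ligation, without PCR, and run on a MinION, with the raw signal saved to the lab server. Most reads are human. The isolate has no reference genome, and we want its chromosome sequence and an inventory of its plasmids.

Assemble reads that both fail to align to human and carry Dam 6-methyladenine (6mA). Host subtraction alone leaves human repeats and probably poor reads, which inflate depth, tangle contigs and can become false plasmids. E. coli has Dam methylation, mammals lack it, and calling it needs no bacterial reference.

1. Basecall with a 6mA model suited to the flow cell. Keep the MM and ML tags, because they hold the calls and FASTQ conversion usually drops them.
2. Align to the most complete human genome, including mitochondria. Save the human reads, since they reveal the false-positive background.
3. Locate Dam recognition sites in each remaining read's own sequence, expecting about one per 256 bases. Avoid Dcm, because basecalling errors make its calls unreliable without reference correction.
4. Count probabilities above 0.8 as methylated and below 0.2 as unmethylated. Score each read as methylated sites divided by confidently called sites, so ambiguous calls carry no weight.
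5. Plot host and non-host scores. Cut in the valley below the methylated peak, where almost no human reads pass. Begin with at least three called sites, half or more methylated. These thresholds are unvalidated starting points.
6. Calculate depth as selected bases divided by expected genome size. Subsample only now, to avoid wasting scarce bacterial reads, and assemble.
7. Confirm a simple graph and the presence of dam. Require each plasmid to be methylated and unlike human repeats, because circularity alone proves little.
8. Search rejected reads and run PCR before reporting a plasmid absent, since short or site-poor plasmids can fail selection.
9. Also assemble all non-host reads and a size-matched random subset. Evidence for this procedure is narrow, and these controls show whether it helps with current chemistry and references.

Do not use this procedure for amplified DNA, Dam-negative strains or separating two Dam-positive species.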